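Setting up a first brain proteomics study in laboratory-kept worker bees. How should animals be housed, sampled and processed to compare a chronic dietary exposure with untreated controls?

Build the study around cages as replicates, with six per treatment and one pool of five brains from each. Take newly emerged workers from at least three colonies, pairing treated and control cages within each colony. Keep 30 bees per cage in darkness at 32°C and about 60% humidity, with 50% sucrose and pollen paste.

Give a sublethal dose for ten days, matching any solvent in the controls. Replace food and record intake and deaths daily, using a bee-free cage to correct for evaporation.

Sample about ten bees per cage at the same time of day, snap-freeze in liquid nitrogen and store at −80°C. Dissect cold, removing retinal pigment and the hypopharyngeal and salivary glands. Practise on spares, because gland carryover can masquerade as a treatment effect. Unusually abundant royal jelly proteins are the warning sign.

Some caged bees become forager-like by day eight, with different brain transcripts and probably proteins, so uneven pools could mimic or hide an effect. Before pooling, classify bees by comparing abdominal cuticular hydrocarbons with hive nurses and foragers by GC-MS. Low weight and shrunken hypopharyngeal glands support a forager-like call. Match pools for state, unless exposure shifts the proportions. In that case, pool randomly and report results with and without adjusting for state.

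Lyse in 5% SDS, quantify by BCA, then reduce, alkylate and digest 20 to 50 µg with trypsin using S-Trap or SP3. Agree the buffer with your facility first, and randomise preparation and injection order.

I'd request label-free DIA with pooled quality controls, although TMT is good if that is the facility's routine. Search against the Apis mellifera proteome at 1% false discovery rate, then compare treatments in limma, including colony and correcting for multiple testing. Keep spare bees frozen for validation.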